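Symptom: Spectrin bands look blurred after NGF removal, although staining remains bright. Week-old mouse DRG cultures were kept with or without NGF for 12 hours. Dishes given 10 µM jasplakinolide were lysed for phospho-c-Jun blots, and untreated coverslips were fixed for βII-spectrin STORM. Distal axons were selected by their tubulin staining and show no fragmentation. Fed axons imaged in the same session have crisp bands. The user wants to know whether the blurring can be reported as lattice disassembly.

Likely cause: The lattice has lost its order, as expected at this stage of NGF withdrawal.

What to rule out: A low periodicity score is ambiguous when some stretches contain no spectrin, because absence gets averaged together with disorder. This is a concern in axons exposed to 10 µM jasplakinolide and in late degeneration. Here, the drug went only into dishes used for blotting. The imaged axons were untreated and remain whole, and 12 hours of deprivation leaves spectrin coverage intact. Crisp bands in the same session's controls also argue against a fault in imaging or sampling position.

Action: Proceed with the routine analysis. Count localizations in 10 nm steps along the shaft, and autocorrelate successive 1,900 nm lengths. Average these for each axon, then record the height difference between the peak near 190 nm and the dip near 95 nm. Report a reduced value in deprived axons as disassembly with spectrin still present. No separate analysis of gaps is needed to support that reading. Limit the imaging conclusion to the untreated cultures.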